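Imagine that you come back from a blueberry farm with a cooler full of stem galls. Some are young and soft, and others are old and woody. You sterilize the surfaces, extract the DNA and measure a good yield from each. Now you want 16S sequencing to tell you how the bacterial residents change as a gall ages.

That DNA is mostly blueberry, and ordinary primers copy its organelles. So choose chloroplast-discriminating V5–V7 primers, size-select, and sequence a pilot. Some labs see hardly any host reads that way, and others see over ninety percent, so check yours.

If the plant still wins, put blocking oligos in your first PCR. Match them to the rRNA genes of whichever blueberry organelles turned up, and cap their 3′ ends with C3 spacers so they cannot extend. In wheat leaves, blocking mitochondria may be enough. In galls, blocking chloroplasts and mitochondria together can lift your bacterial share roughly twentyfold.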